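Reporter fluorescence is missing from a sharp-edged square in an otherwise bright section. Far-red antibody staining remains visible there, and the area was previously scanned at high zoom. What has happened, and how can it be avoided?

The reporter has been photobleached by the earlier scan. Zooming in concentrates the laser exposure into a smaller area, leaving a square that matches the scan field. The far-red dye survived because it absorbs little of the reporter's excitation light and may be more photostable, and its presence shows that the tissue is still there.

To avoid it next time:

1. Take overview images first and high-zoom images last.

2. Find and focus using the far-red channel or transmitted light, and stop live scanning as soon as you're ready.

3. Start at around 0.5 to 2% laser power with a dwell time near 1 µs and little averaging. Raise the gain or open the pinhole slightly before adding power.

4. Use only as many pixels and z-slices as the resolution requires, and work out the settings on a spare area.

5. Mount in an antifade medium compatible with fluorescent proteins, such as ProLong Diamond.

The square won't recover in fixed tissue, so exclude it from reporter measurements or use an adjacent section. If that exact region matters, an antibody against the reporter will usually still detect the bleached protein, although the intensity won't be comparable with native fluorescence.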